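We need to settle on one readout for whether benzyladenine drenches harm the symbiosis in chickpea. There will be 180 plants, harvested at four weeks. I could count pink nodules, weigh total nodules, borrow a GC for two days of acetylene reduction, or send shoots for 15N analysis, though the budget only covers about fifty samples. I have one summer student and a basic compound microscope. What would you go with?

I'd use 15N, pooling shoots to fit your budget. Benzyladenine can make chickpea form uninfected pseudonodules, which can be pink inside by four weeks. Both pink counts and total nodule weight would include them and could hide real harm.

1. Grow the plants with little or no mineral nitrogen, in randomised blocks. Include solvent-only controls and about ten uninoculated plants to show growth without fixation, plus ten uninoculated plants given the drench.
2. Stagger sowing by block so the student can harvest about 20 to 30 plants a day at the same age. Time a few spare plants first.
3. Wash roots over a fine sieve to catch detached nodules, and keep them cool and damp. Code the samples so scoring is blind.
4. Dry roots and shoots at 65°C for two to three days, to constant weight, and weigh them. Benzyladenine can stunt roots, and this lets you distinguish poorer fixation from simply having a smaller plant.
5. Pool and grind shoots by treatment within each block, reserving some of the fifty samples for the uninoculated reference plants. Ask for total nitrogen too, so you can calculate fixed nitrogen per shoot.

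The cheaper fallback is infected nodule dry weight, which beats counts because chickpea nodules vary greatly in size and form lobed clusters. Pick all the nodules, trimming away root consistently. Hand section a random five per plant, whatever their colour, and stain with 0.05% toluidine blue at pH 4.4. Infected centres have large cells with dark purple contents, while pseudonodules have smaller cells with unstained interiors. The response may vary with cultivar and dose, so first compare your drenched uninoculated plants with inoculated controls. Dry and weigh to 0.1 mg, then multiply each plant's total by the infected share of its sample's weight. That is up to 900 nodules to section, a lot for one student, and it can still miss nodules that are infected but fix poorly.

I'd skip acetylene reduction here. Getting 180 plants through in two days is a stretch, and rates shift with handling and time of day. It is better for a small follow-up on whether a drench immediately suppresses activity.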